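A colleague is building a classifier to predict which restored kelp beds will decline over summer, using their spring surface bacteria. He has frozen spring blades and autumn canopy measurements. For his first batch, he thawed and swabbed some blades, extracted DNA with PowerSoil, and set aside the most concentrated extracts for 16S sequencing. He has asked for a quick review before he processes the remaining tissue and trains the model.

Swabbing followed by a soil kit is customary, but both can enrich chloroplast DNA. Swabs scrape host cells open, and bead-beating kits tend to carry more of that DNA through. With fewer bacterial reads, taxa drop out unevenly, and the classifier may learn tissue fragility or handling. Selecting concentrated extracts is no safeguard, because kelp libraries depend more on removing inhibitors.

The remaining frozen blades are still usable. I recommend shaking 1.5–5 g portions in sterile phosphate-buffered saline plus 1% detergent–enzyme biofilm remover (BFR Peroxyvir) at 25 °C and 180 rpm for two hours. He should clear the wash at 300 × g for 15 minutes, pellet the supernatant's cells at 10,000 × g for 10 minutes at 4 °C, and try the QIAamp Fast DNA Stool kit, accepting low yields that amplify undiluted.

The benefit is established for few seaweeds, so he should first compare both workflows in triplicate, with blanks, for bacterial reads and chloroplast share. All training samples must then follow one workflow, because recovery itself alters abundances.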